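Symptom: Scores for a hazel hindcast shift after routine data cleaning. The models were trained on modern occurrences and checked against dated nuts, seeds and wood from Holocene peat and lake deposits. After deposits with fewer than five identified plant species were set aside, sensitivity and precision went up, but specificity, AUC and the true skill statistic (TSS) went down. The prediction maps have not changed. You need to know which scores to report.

Likely cause: The richer deposits, with or without hazel, sit disproportionately in predicted-suitable cells. Cleaning removed correctly predicted absences as well as missed presences. Because TSS equals sensitivity plus specificity minus one, it falls whenever the specificity loss exceeds the sensitivity gain. Nothing need be broken.

Check: Support for this pattern is slim and may not extend to plants. Among deposits lacking hazel, compare the fractions of retained and discarded sites predicted suitable. A higher retained fraction accounts for the lost specificity. Repeat among hazel deposits to account for sensitivity.

Remedy: Restore all deposits, keep thresholds from modern data, and assign records to every time slice their dates overlap. Rescore at minimums of one, two, three and so on up to five or ten species, stopping when either class thins out. Report every step with counts and prevalence, and state whether the model ranking survives. Prefer sensitivity, F2 and Sørensen, remembering that the last two rise with prevalence. To catch overprediction, also examine modern fit, fossil TSS and AUC, and the scores from predicting hazel everywhere.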